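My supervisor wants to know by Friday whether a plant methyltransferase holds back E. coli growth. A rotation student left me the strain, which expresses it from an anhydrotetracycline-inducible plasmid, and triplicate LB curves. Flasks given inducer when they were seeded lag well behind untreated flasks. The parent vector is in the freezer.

I cannot credit that lag to the enzyme yet. Such early dosing can hinder cells with no insert, and comparing against those cells can obscure true inhibition too.

I will grow both strains in triplicate to OD600 0.5, and only then split them into 0.2 µg/mL inducer and solvent. Over two hours, I will compare the doublings lost to induction, counting doublings as log2(end OD / split OD). A larger loss with the enzyme implicates it. Since this timing may not suit our host, the parent vector's paired curves must coincide.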